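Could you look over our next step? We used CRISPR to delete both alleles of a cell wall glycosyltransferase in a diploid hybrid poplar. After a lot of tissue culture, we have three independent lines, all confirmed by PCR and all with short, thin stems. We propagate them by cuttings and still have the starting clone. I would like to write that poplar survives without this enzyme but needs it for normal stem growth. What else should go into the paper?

Both claims need a genome comparison first. Editing can cause loss of heterozygosity (LOH) over much of a chromosome, and regeneration might favor cells whose LOH lets them tolerate the deletion. Either could recur in every line, unseen by PCR, and exposed recessive variants could stunt stems. I cannot say how likely that is in poplar, so check your lines.

1. Sequence the starting clone, all three nulls, and single-allele and unrelated edits regenerated alike.
2. Wherever the starting clone is heterozygous, plot alternate reads over total reads by position. Stretches shifting from 0.5 to 0 or 1 mark LOH. Zoom in beside the target.
3. Calculate 2 × window depth / median nuclear depth in roughly 500-base windows to distinguish copy-neutral tracts from losses.
4. Compare tracts. Equally frequent LOH in controls points to the procedure, while a haplotype fixed only in nulls hints at selection.

If the nulls are otherwise unchanged, call the enzyme dispensable under your conditions. If all have extensive LOH, claim survival only in that background, and complement each line before attributing its stem defect.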